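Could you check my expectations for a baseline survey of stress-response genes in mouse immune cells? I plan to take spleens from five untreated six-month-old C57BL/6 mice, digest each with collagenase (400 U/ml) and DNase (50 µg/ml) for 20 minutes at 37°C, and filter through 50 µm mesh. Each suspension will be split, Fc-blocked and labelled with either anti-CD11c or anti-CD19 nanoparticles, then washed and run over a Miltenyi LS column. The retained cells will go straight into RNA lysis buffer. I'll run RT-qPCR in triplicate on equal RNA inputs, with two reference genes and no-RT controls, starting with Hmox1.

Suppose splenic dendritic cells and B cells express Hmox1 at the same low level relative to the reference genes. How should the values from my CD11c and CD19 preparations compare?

Let's start with what the column keeps, which is anything sufficiently magnetic, whether or not we labelled it. Splenic red pulp macrophages recycle red cells and store the iron in ferritin and haemosiderin, and by six months they can carry enough to stick to an LS column unaided. Digestion helps release them, and Fc block does nothing about magnetism. They also express very high levels of Hmox1, because breaking down haem is their job.

We might hope that this cancels, since both halves pass over the same kind of column. But let's put rough numbers on it. Half a spleen might give us 20 million B cells and only about a million CD11c cells. If 100,000 macrophages stay on each column, they make up about 0.5% of one preparation and 10% of the other. If they express Hmox1 at 100 times the low level in our target cells, the CD19 value rises about 1.5-fold and the CD11c value about tenfold. Those figures are illustrative, but the imbalance follows from the yields, and low CD11c expression on the macrophages could add to it. Equal RNA inputs and reference genes cannot remove it.

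We should also consider Hmox1 induction during digestion. Twenty minutes at 37°C is short for a large rise, and both fractions share that step, so it is probably minor beside the contamination.

We should therefore expect the CD11c preparation to read higher, plausibly severalfold or more, even though dendritic cells and B cells express Hmox1 equally. To avoid that, we can pass the unlabelled suspension over a column first and select from the flow-through, or flow-sort while excluding autofluorescent, F4/80-high cells. A no-bead column eluate, plus Spic or Vcam1 qPCR on both preparations, will show how much macrophage RNA we are collecting.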